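Someone adapting a catalogue of gene functions for plants would reasonably assume that everything beneath a "non-plant" heading can go. But some broad headings were defined around animals, while their subcategories are used for plant genes. Wholesale deletion removes real functions, so it is safer to build from experimentally supported ones.

A maize breeder may equally assume that a mutation restoring pollen fertility must occur in every fertile descendant. Because new restorers arise at other genes, that requirement can reject the correct mutation. In both fields, a tidy criterion removes true cases before they receive an independent test.

**Exercise**

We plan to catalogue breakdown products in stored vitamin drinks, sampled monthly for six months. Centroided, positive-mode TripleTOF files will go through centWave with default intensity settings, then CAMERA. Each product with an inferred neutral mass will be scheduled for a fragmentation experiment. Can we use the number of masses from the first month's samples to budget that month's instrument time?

**Solution**

The budget would count only survivors of a preset screen. Such counts run low whenever real cases lack the property screened for. Here the sweeping deletion is performed by `prefilter = c(3, 100)`, which drops traces without three scans at intensity 100. Faint adducts and fragments are the valid subcategories. Then, like the breeder's rule, CAMERA turns a gap into a rejection, since a lone ion yields no mass. We would probably book too little time and overlook minor products.

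On these data the default can erase most companions while preserving most protonated ions, so work from verified examples, as with the catalogue. List companions of known ingredients from raw spectra, including weak and early peaks. Start at `prefilter = c(0, 0)`, group with `groupFWHM`, and relax `groupCorr` if known pairs split. Set the budget once those companions survive, allowing extra time for unannotated features as tentative protonated ions.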